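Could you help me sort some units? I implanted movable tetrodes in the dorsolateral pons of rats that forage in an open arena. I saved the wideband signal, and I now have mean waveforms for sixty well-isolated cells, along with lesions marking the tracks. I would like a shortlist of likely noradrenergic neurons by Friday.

Shortlist by how late the trough comes relative to the first phase. Ordinary spikes can be equally wide, and noradrenergic ones may have no notch.

Filter everything at 0.3–3 kHz and turn the main peaks upward. From onset, time the zero crossing after the peak (D2) and the following trough (D3). Compute D3/D2, which cancels uniform stretching, and treat values above about 1.7 as candidates.

That threshold comes from limited glass-electrode evidence, so move it to the gap in your tetrode histogram. Without a gap, leave the units unsplit.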